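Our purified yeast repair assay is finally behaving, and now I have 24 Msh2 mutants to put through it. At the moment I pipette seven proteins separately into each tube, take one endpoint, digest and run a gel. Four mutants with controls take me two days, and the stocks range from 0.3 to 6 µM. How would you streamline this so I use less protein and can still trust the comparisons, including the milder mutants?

I would premix the six shared proteins, make the Msh2 complex the only variable, and screen in two rounds. Prepare the premix fresh on ice, keeping DNA, ATP and magnesium in a separate start mix. Compare it once against separate additions, including after an hour on ice. If a snap-frozen aliquot also matches, freeze enough for the whole series. If premixing costs activity, try adding the polymerase and Exo1 separately.

Bring wild type and all mutants to one working concentration, 0.3 µM or below, in the same storage buffer with BSA, so every reaction gets identical salt and glycerol. Check concentrations and subunit ratios on a stained gel, since a twofold error can look like a mild defect. Then try halving the reaction volume, keeping additions to at least 1 µl and using a sensitive stain such as SYBR Gold.

Before screening, run a wild-type titration and time course. Choose a concentration and time giving about a third to half of maximal repair, because a saturated endpoint hides mild mutants. Keep Exo1 low enough that repair needs Mlh1-Pms1. Even then, 100 mM KCl can hide poor Mlh1-Pms1 activation, so screen at 140 mM total, counting storage buffers, or as close as wild type tolerates. That is a starting point and may not expose every defect.

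Run every mutant at the chosen protein concentration and at fourfold more, in PCR strips with a multichannel pipette. Twelve mutants plus controls make about 30 reactions, so two batches cover the set. Each needs wild type at the beginning and end, a reaction without the Msh2 complex, and ideally a known weak mutant. If cleanup is the bottleneck, test heat inactivation followed by direct digestion, or use magnetic beads.

Repeat the screen on another day with fresh dilutions and a shuffled order, normalizing to wild type on the same gel. Add a 100 mM set to identify salt-sensitive mutants. Mutants that are dead in all conditions need no further repair assays. Spend the saved protein on the intermediate and borderline ones, with four or five concentrations or a short time course sampled from one tube, on three separate days. Your wild-type scatter tells you how small a defect you can claim, and any subtle one worth publishing deserves a second protein preparation. Confirm apparently normal mutants in cells.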